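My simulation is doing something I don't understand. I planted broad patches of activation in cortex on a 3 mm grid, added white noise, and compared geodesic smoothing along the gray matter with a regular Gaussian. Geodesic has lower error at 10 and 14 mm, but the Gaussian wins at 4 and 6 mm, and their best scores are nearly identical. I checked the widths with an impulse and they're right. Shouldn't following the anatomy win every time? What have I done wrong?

You've probably done nothing wrong. Equal width doesn't mean equal smoothing, and this crossover is what I'd expect.

A Gaussian averages over a full 3D neighborhood, while the geodesic kernel uses only gray matter, about one voxel thick on your grid. The Gaussian therefore averages more independent samples and removes more white noise, even when impulse widths match. At 4 and 6 mm, noise dominates and broad patches suffer little from blurring, so it wins. At 10 and 14 mm, blurring costs more, so geodesic wins, either by avoiding white matter, CSF and the opposite sulcal bank or simply by smoothing less. Similar best scores are plausible too, since broad patches give anatomy little to protect, and a 3 mm grid barely resolves many sulci.

To check, run unit-variance white noise through each smoother many times. Each voxel's effective number of averaged voxels is N = 1/output variance. For each geodesic width, add a narrower Gaussian with the same median N in gray matter. Plot error against N, including no smoothing, and score everything within the same gray matter mask. If the methods share a curve, the amount of averaging is enough to explain your crossover. Lower geodesic error at matched N supports an anatomical benefit.

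Also smooth the signal and noise separately. The signal-only error gives you squared bias, and the noise-only output gives you variance. At equal width, expect geodesic to have generally lower bias and higher variance.

To see where anatomy helps, plant small patches on one sulcal bank, use a 1 to 2 mm grid, and measure leakage into the opposite bank across several noise levels, again at matched N. Keep your present result as well, because the tie for broad activation is informative.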